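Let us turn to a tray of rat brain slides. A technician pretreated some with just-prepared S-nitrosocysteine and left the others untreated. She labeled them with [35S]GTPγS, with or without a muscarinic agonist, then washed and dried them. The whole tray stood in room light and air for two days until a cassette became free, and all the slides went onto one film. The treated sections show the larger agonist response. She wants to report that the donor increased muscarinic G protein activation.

A hasty verdict would throw out a usable experiment by blaming those two days on donor decay. You would be right to worry if a solution of S-nitrosocysteine had spent that time in light and air before reaching the tissue. Such a solution can all but extinguish receptor-stimulated binding, even though the donor itself has disappeared, and you could not assume it was a harmless control.

But follow the order of events. Her donor was fresh when applied, and her reference sections received none. By the time the tray was set aside, labeling had finished and the slides were washed and dry. No aged solution was present while the receptors were activating G proteins. The delay merely allowed a little radioactive decay, equally across all the slides.

So she should read the film normally. Subtract treated basal from treated agonist binding, divide by the corresponding difference in untreated sections, and multiply by 100. Values reliably above 100 across replicates support the increase she wants to report. Identifying its chemistry is a further question, for thiol reversal and other fresh donors.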